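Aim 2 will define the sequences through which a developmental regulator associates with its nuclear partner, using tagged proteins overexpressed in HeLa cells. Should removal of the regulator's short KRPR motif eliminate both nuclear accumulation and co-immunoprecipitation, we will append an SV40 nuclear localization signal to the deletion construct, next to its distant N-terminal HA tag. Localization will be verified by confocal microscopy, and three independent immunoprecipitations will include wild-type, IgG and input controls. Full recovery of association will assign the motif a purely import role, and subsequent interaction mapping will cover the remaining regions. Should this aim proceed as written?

The logic is that if restoring nuclear entry restores association, the deleted motif was needed only for entry. Confocal imaging will establish localization, and your inputs, IgG controls and repeats address expression differences and background. Gross misfolding from the deletion would also be unlikely if association fully returns. What remains is whether the added sequence restores import and nothing else.

Here the sequences bother me. You would remove KRPR and add PKKKRKV, replacing one short basic patch with another. If KRPR contacts an acidic surface on the partner, the SV40 signal might supply that contact as well as nuclear entry. Placing it at the distant N terminus helps less than it seems, because short motifs often work from flexible regions, and a tagged terminus may reach the same surface. Overexpression could then make a weaker substitute look like full recovery.

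Rescue would therefore be expected both if KRPR only drives import and if it also provides a binding contact that SV40 can mimic. None of the listed controls separates those readings. I would not claim that mimicry is the more likely outcome, but it is credible, and the cost is high because your later mapping would exclude the very sequence you were seeking.

I would revise the aim by adding one test that takes import out of the comparison. Use the partner to pull down matched, titrated amounts of wild-type, deletion and SV40-tagged deletion proteins in a cell-free assay. If the plain deletion binds like wild type, assign KRPR an import role and map elsewhere. If it binds poorly and SV40 restores binding, the basic patch probably contributes to association. Keep KRPR in the interaction map until that result is in.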